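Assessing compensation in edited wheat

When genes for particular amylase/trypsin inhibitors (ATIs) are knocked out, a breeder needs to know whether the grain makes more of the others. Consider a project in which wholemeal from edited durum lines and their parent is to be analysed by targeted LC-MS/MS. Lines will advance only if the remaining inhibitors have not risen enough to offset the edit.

The edited lines and their parent may respond differently to extraction. In some edited durum, hot propanol/Tris/DTT with acetone precipitation gives lower ATI totals than mild ammonium bicarbonate, whereas an unmodified cultivar can show no clear gap. Despite its high protein yield, propanol could therefore hide compensation, particularly in 0.19, 0.53 and WASI. Because laboratories report differing outcomes, test both workflows in triplicate on an edited line and the parent, comparing inhibitors per gram of flour. Unless propanol reads at least as high, select lines using bicarbonate extracts throughout.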